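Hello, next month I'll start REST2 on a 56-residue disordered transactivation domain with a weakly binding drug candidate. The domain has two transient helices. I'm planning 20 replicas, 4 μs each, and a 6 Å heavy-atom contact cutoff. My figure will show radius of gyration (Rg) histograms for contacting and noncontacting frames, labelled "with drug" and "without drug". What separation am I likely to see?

Both of your histograms come from a box containing drug, so "without" really means "not captured just now". Whenever capture depends on conformation, incomplete sampling can leave the uncaptured population looking different from one that never met the binder.

For your domain, that could push the noncontacting histogram to larger Rg, which readers would take as the drug tightening the protein. Unbound frames can lie about 1 Å above a separate apo simulation, even in runs of your length that appear converged. Preferential capture of compact chains is probably responsible, though your offset may differ in size or sign. So you could see a clear separation with no real change in mean size.

Get the "without drug" curve from a protein-only simulation with the same force field, box, ladder and length. Quote bound minus apo Rg from the unscaled replicas, with blocking errors.

Then calculate Sα, a smooth count of helical six-residue windows, and plot −RT ln P(Rg, Sα) for both ensembles. Put the Sα threshold just above the main apo minimum and the Rg threshold around the compact basin, and vary both. That compact helical population can rise while mean Rg stays unchanged.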